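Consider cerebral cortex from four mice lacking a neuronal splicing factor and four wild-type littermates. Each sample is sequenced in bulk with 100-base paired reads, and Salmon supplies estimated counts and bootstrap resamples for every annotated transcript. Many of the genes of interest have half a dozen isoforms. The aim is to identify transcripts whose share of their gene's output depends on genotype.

The usual approach passes estimated counts straight to a count model, which treats them as though every read had a known source. In fact, a read from a shared exon could belong to several isoforms, and allocating it adds noise.

Let a transcript's count y have mean μ. Sequencing alone contributes variance μ, and differences between mice add φμ². Uncertain allocation inflates the first term by a transcript-specific factor s, giving approximately

Var(y) = sμ + φμ².

Now set z = y/s, with mean m = μ/s. Then

Var(z) = μ/s + φμ²/s² = m + φm².

This is the negative binomial variance. Because a transcript has the same divisor in all samples, its fold change survives. Resampling reveals s, so the procedure follows.

1. Load edgeR 4.6 or newer and limma 3.64 or newer. Obtain s through catchSalmon and form `catch$counts / catch$annotation$Overdispersion`.
2. Construct a DGEList from these values and the gene identifiers, then run filterByExpr and normLibSizes.
3. Fit the genotype design using glmQLFit.
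4. A share changes when a transcript's log-fold-change differs from that of the gene's other transcripts. Test this with diffSplice, supplying gene identifiers and the genotype coefficient. Avoid the older diffSpliceDGE.
5. List transcripts with topSplice's t-tests. For genes, Simes favors a single changing isoform and the F-test favors several.

The correction also serves limma and DEXSeq, although DEXSeq's transcript tests remain liberal. It does not repair DRIMSeq's excess false discoveries. For satuRn it is harmful to the ranking, so supply raw estimates. That package models shares of a gene total, and unequal divisors alter both share and total, a plausible but untested explanation. With four mice per genotype, satuRn finds little anyway, while edgeR's diffSplice is far more sensitive and holds its error rate.

Algebra cannot guarantee these comparisons, and reports from other groups are mixed. Verify that division returns ambiguous transcripts to the smooth dispersion trend, raises the prior degrees of freedom, and leaves t-test P-values uniform apart from a spike near zero.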